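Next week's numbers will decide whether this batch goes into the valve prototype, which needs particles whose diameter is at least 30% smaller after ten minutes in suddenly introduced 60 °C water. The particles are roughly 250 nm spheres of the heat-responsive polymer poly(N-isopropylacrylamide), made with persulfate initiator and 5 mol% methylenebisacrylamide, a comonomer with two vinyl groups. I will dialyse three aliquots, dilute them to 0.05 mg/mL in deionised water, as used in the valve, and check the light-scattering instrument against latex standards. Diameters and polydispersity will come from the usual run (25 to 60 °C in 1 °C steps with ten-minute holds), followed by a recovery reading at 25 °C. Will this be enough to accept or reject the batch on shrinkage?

The valve imposes a sudden temperature jump, whereas the measurement warms the particles over about six hours, so the first question is whether they could lag. Gel collapse time scales as radius squared divided by the network's collective diffusion coefficient. A radius of 125 nm and a typical coefficient of 10⁻¹¹ square metres per second give roughly two milliseconds, and heat crosses the particle faster still. A dense skin can delay drainage from bulk gels, but even a thousandfold slowdown here would mean seconds against an allowance of ten minutes.

Heating rate could also change the final state. Uncrosslinked chains gather into globules whose size depends on how quickly they are warmed. Methylenebisacrylamide, however, joins chains through its two vinyl groups, and at 5 mol% each particle is a permanent network with a fixed amount of polymer. At 60 °C, far above the transition near 32 °C, that network should reach essentially the same diameter by either route.

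Aggregation during the long run might conceal shrinkage. Persulfate leaves charged sulfate groups on the particles, and their repulsion is barely screened in deionised water after dialysis. The low concentration further limits collisions and multiple scattering. Any appreciable clumping would show up as rising size or polydispersity, or as a failed recovery reading, and the medium matches that in the valve.

Finally, the threshold corresponds to a fall from about 250 to 175 nm. That 75 nm change greatly exceeds the few percent uncertainty of an instrument checked against latex, and three aliquots will show the repeatability. Water's viscosity nearly halves over this range, but the routine temperature-dependent calculation accounts for it.

The planned run is very likely to be enough to accept or reject the batch on shrinkage. Go ahead as planned, accepting it if the diameter at 60 °C is no more than 70% of the starting diameter at 25 °C.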